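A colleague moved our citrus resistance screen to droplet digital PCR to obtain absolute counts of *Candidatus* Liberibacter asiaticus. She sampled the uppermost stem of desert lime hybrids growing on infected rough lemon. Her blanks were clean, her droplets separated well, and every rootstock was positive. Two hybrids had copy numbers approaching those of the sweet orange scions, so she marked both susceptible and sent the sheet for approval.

The counts look sound, but the two calls should be changed to unresolved. Digital PCR cannot tell where a bacterium multiplied or whether it was alive, and the rough lemon is probably feeding cells into these stems. A scion can carry that much DNA at its tip while having negative leaves and noninfectious budwood.

Before approval, she needs the following from both the hybrids and the sweet orange. She should assay midribs and flush on their own, preferably over two years. She should also graft two 3–5 cm apical pieces per plant onto healthy sweet orange, assaying part of each, then tip-prune the recipients at three months and test their leaves at 12 and 24 months. Her last step is to shorten each scion to 5 cm above the union and assay the new leaves 30 days later.

Repeatable leaf infection or control-like transmission would justify rejection. Negative results throughout, with positive controls, would support "apparently resistant, with bacterial DNA in stems." That wording matters because these tests cannot exclude slight or transient infection.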